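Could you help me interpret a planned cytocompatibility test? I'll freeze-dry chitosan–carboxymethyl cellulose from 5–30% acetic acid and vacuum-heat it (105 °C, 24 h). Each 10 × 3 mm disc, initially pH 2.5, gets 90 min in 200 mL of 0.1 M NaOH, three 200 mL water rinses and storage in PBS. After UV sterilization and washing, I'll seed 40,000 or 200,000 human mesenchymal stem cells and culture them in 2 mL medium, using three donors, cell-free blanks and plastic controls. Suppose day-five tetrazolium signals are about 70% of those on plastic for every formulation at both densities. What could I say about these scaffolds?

My first thought is whether leftover acetic acid could depress the signal. Each disc occupies about 0.24 mL, so even filled with 30% acid it would hold only roughly 1.2 mmol, against 20 mmol of NaOH. Freeze-drying and vacuum heating will already have removed much of that. Diffusion across the 1.5 mm half-thickness takes roughly tens of minutes, so 90 minutes should suffice for a wetted, porous disc. The rinses, PBS and buffered medium then deal with acetate and excess alkali. I'd also expect acid toxicity to worsen across a sixfold range of starting concentration, whereas your signals are uniform. I can reasonably dismiss it.

Next I wonder what the missing 30% means. Plastic retains nearly every seeded cell and gives the reagent free access. A porous disc usually retains fewer cells, supports different growth and can slow dye exchange. Cell-free blanks correct background colour but not these differences, which could easily account for the whole gap. I'd move discs to fresh wells before the assay so that cells on the well floor don't contribute.

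I would say that all formulations support metabolically active human mesenchymal stem cells for five days, at about 70% of the plastic signal, with no evident penalty from stronger acetic acid at either density. That is reasonable preliminary evidence of cytocompatibility. I wouldn't translate it into 30% cell death, or treat the 70% cytotoxicity cutoff as decisive for this three-dimensional comparison. Live/dead staining and DNA content would show whether the gap simply reflects fewer cells.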